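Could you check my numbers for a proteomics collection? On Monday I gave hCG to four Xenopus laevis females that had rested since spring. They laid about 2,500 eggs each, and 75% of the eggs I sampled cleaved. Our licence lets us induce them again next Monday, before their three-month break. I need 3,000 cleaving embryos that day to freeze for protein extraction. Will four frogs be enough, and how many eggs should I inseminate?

Four should be enough, but inseminate about 6,200 eggs. Dividing your target by Monday's 75% gives only 4,000, which assumes that the eggs will fertilise equally well next week.

Expect around 10,000 eggs again. The ovary holds oocytes at every stage, and one ovulation does not noticeably reduce the clutch seven days later. Any shortage is more likely to come from eggs failing to cleave, so use this calculation:

Eggs to inseminate = embryos wanted / (0.65 × first-session cleavage proportion).

For you, that is 3,000 / (0.65 × 0.75), with roughly half the eggs cleaving. Prepare about one and a half times the dishes you would otherwise use. Keep the four clutches separate, because any one can fail, and score cleavage early enough to fertilise more eggs.

The steady egg yield is better established than the fall in cleavage, and 0.65 is a cautious allowance, particularly from a start as high as yours. Over several cycles, replace it with your own mean second-session cleavage divided by your mean first-session cleavage.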